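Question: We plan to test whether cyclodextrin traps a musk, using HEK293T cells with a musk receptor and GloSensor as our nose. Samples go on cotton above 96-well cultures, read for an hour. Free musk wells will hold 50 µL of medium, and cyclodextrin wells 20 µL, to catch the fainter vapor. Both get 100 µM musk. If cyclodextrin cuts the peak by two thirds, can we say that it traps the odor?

Best answer: Your two groups differ in the detector's surroundings as well as in the sample. When the detector is alive, an adjustment meant to get more stimulus to it can also change its ability to respond, and the readout blends the two effects.

Here the medium is both the barrier that musk must cross and the cells' life support. In this assay, 20 µL gives only about a third of the peak obtained with 50 µL, probably through drying, osmotic stress or loss of reporter substrate. Cyclodextrin that trapped nothing could therefore produce your entire result.

Thinning the medium weakens the response despite the shorter path, even for a hydrophobic musk. Load the cells for two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent, and leave 50 µL in every well of both groups. Subtract matching unstimulated wells at each time point, and compare peaks across at least three independent experiments. Credit the cyclodextrin only with a drop that persists at equal volumes.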